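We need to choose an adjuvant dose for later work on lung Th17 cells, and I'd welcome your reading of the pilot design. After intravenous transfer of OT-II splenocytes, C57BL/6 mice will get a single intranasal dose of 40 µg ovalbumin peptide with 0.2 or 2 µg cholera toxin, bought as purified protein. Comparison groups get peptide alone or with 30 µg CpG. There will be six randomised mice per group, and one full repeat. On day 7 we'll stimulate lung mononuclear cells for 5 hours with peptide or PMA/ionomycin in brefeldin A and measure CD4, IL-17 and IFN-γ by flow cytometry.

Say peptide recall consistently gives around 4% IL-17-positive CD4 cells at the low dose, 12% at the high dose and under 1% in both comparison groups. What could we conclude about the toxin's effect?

Let's list what the toxin groups receive that the others don't. Peptide, transferred cells and handling are shared, which leaves the protein and whatever accompanies it in the vial. Endotoxin is the obvious candidate, because it can promote airway Th17 responses and would rise tenfold along with our dose. Neither peptide alone nor CpG cancels it, although CpG shows that a strong innate stimulus isn't automatically enough.

How much would we need? Roughly, endotoxin works as an airway adjuvant at a hundred nanograms to micrograms, with strong Th17 responses favoured towards the upper end. Even a generous 0.1% contamination gives us only 0.2 or 2 ng. To explain 4% at the low dose, the purified protein would need to be contaminated with something approaching its own mass. That is implausible, and cholera toxin is itself an established mucosal Th17 adjuvant.

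Next, does our denominator cancel? We count all CD4 cells, without marking the OT-II cells, so the percentage combines expansion, recruitment to the lung and polarisation. That limits what we can say about mechanism, but all three contribute to the population we want to generate.

We can therefore conclude that cholera toxin promotes a peptide-responsive lung Th17 population, with about three times the frequency at 2 µg as at 0.2 µg, and that peptide alone or this CpG dose does little. We should take 2 µg forward, provided the mice tolerate it well, recognising that two doses don't locate the optimum.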